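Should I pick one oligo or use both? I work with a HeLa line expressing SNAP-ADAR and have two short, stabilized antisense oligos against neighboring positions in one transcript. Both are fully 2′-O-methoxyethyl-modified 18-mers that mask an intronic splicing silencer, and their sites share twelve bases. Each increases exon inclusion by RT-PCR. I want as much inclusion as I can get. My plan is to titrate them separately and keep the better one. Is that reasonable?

Yes, go ahead. Your oligos cannot both pair with those twelve bases on one transcript, so it makes sense to treat them as alternatives.

That reasoning can mislead people who use short guides to recruit SNAP-ADAR to neighboring adenosines. Such guides appear to bind, edit, and depart, leaving a lasting change and a free site. Two overlapping guides can then act on the same RNA in turn, and mixing them is the first thing to try.

Yours work by masking a silencer. They make no chemical change to the RNA, and the silencer is hidden only while an oligo occupies it. The editor in your cells plays no part in this, so there is no first edit for a second oligo to add to.

Run a dose series for each, with mock-transfected cells and a control oligo of the same chemistry. Calculate inclusion as included/(included + skipped), using molar amounts of the products. Keep whichever gives the most inclusion at a dose the cells tolerate.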